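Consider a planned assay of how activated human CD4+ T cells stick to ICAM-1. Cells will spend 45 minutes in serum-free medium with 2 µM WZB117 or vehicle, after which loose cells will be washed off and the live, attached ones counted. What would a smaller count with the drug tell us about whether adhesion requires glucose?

Adhesion can draw on glycolysis and respiration, so one count reflects two unknowns. Isolating glycolysis requires sparing respiration. Yet in such assays WZB117 lowers oxygen use even at 1 µM, a hundredth of the dose that abolishes glycolysis.

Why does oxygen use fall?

That is unsettled. Direct inhibition is possible, as is pyruvate shortage, although blocked import cannot explain a fall without glucose.

Both unknowns therefore need measuring in your cells, especially as labs disagree. Titrate against vehicle, following oxygen use and acidification before and after adding glucose. Wherever respiration drops, or shifts without glucose, require independent evidence before calling adhesion glucose-dependent.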